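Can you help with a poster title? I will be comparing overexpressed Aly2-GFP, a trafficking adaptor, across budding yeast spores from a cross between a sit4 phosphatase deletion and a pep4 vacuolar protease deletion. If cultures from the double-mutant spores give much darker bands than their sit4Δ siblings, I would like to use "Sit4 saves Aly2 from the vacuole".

Expect darker bands, but they won't justify that title. In sit4Δ yeast, the large gain in overexpressed Aly2-GFP after PEP4 deletion is cytoplasmic, and vacuoles show no GFP buildup in either strain. Recovery therefore leaves the place of destruction undetermined.

Photograph individual cells of all four genotypes with the vacuole dye CMAC at 15 μM, and put the pictures beside your blot. Naming the vacuole would take visible entry together with Pep4-dependent breakdown. Use "Deleting PEP4 raises overexpressed Aly2 in yeast lacking Sit4".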